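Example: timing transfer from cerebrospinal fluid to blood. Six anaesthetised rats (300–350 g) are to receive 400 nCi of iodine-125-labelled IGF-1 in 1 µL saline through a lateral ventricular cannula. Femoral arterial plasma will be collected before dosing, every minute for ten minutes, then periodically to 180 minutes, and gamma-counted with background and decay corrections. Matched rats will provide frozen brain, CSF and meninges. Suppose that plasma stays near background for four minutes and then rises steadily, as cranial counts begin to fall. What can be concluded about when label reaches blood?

Let's check whether four quiet minutes could simply reflect poor sensitivity. Our 400 nCi is about 890,000 disintegrations per minute. In roughly 12 mL of plasma, 1% of the dose gives about 55 counts per minute in a 100 µL sample at typical efficiency. That is detectable with several minutes of counting, although distribution out of plasma could raise our threshold to a few percent.

If transfer began immediately at roughly 1–2% per minute, we would have 4–8% delivered by four minutes and should already see a rise. A much smaller trickle could be missed. Circulatory mixing takes only seconds, whereas CSF flowing at roughly 2–3 µL per minute needs minutes to carry label out of the ventricles. The cranial counts starting to fall at the same time support a real transit delay.

Could sampling distort this? Eleven early draws of about 0.2 mL remove roughly a tenth of the blood volume, so we should keep them small and replace the fluid, but that would not create the initial lag.

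We can conclude that appreciable label begins reaching arterial blood after about four to five minutes, with continuing transfer thereafter, consistent with transit through CSF to its outflow sites. This times the label's arrival, without excluding earlier traces or establishing that it is all intact IGF-1.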